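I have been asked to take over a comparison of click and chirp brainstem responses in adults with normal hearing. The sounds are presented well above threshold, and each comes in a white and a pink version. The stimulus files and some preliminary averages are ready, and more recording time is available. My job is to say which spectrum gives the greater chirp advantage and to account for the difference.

At high levels, a basal site is driven both by its own frequencies and by much lower ones. Sweeping the sound pulls those inputs apart in time, so I should expect a weaker base along with better alignment. Pink strengthens the low-frequency input and should worsen the damage, while leaving the apex's proportional gain much the same. My prediction is therefore that white wins, wave V included.

Sliding click responses along the time axis would never show me this, because their sizes stay fixed. I need real recordings of both stimuli, equated for spectrum and energy, unmasked and under matching noise with highpass edges at 0.5, 1, 2, 4 and 8 kHz. Differencing adjacent conditions gives me bands. After aligning each pair, I will take the rectified area over roughly 2–5 ms and 5–9 ms, then bootstrap 100 × (chirp − click)/click across listeners.

I am looking for negative basal values that deepen with pink and explain the overall difference. The evidence is limited, so I will call the mechanism probable.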